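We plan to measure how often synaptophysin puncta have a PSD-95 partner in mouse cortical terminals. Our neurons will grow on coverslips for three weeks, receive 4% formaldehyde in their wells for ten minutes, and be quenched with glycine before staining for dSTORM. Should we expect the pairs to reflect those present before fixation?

You are inferring which structures belong together from chemically preserved material alone. Preservation can rearrange things while immobilising them, and objects that are free to collide may become permanently joined.

That is a real difficulty with synaptosomes, the isolated form of your terminals. In suspension, even brief, cold, quenched formaldehyde treatment clumps them, probably because crosslinking never fully stops, and unrelated particles can then pass for synapses. They are better fixed with 2–2.5 mM of the crosslinker EGS and captured on positively charged glass.

However, such joining requires loose particles. Your terminals belong to intact neurons attached to a coverslip when the fixative arrives, so they cannot drift into one another. Expect the pairs to reflect existing neighbours, and go ahead with formaldehyde, glycine and staining as planned.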